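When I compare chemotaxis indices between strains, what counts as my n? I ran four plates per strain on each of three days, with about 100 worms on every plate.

The plate is your experimental unit, so you have twelve plates per strain from three independent experiments. The hundred worms only make each plate's index more precise. Plates run on the same day share conditions and usually a worm culture, though, so for a claim about strains, your independent replication is closer to three than twelve.

- I'd calculate an index for each plate, average the four within each day, and compare strains with n = 3, matched by day. Use a paired t test for two strains. For more, use ANOVA with day as a block, followed by Dunnett's test against the control.
- A mixed model is useful if plate numbers become uneven. Make strain a fixed effect, with random effects for day and the strain by day interaction, though three days will estimate those poorly.

Both approaches assume the strains ran side by side. If they ran on different days, compare the daily means unpaired, and bear in mind that day effects could mimic a strain difference.

Plot every plate, colored by day, with daily means overlaid. Your legend could read, "Three independent experiments, each with four plates per strain and about 100 animals per plate." If you need to detect modest differences, plan on five or six days next time, since extra days usually buy more power than extra plates.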